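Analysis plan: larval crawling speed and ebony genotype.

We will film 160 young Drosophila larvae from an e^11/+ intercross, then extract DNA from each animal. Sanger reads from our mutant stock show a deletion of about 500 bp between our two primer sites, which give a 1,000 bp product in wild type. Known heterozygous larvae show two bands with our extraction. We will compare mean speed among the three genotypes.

Size-based genotyping can fail when a lesion is known only from its annotation. The exon 2 insertion listed for e^1 is an example, since mutants can give normal-sized products. Laboratories differ on that result, so such stocks need individual checking. Our deletion has been sequenced in the stock being crossed, so ordinary scoring applies.

We will call 1,000 bp alone wild type, about 500 bp alone homozygous mutant, and both bands heterozygous. Each run will include known genotypes. We will check for approximately 1:2:1 segregation, then compare speeds by analysis of variance.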